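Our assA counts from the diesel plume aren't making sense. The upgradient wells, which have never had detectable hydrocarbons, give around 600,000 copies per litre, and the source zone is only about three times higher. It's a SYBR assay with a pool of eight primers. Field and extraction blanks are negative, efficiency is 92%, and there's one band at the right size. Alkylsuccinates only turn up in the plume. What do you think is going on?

My best bet is that much of the upgradient signal isn't assA. Eight primers give plenty of scope for amplifying unrelated DNA or other glycyl radical enzyme genes, such as pyruvate formate lyase, and SYBR counts it all. One band can hide many sequences, and neither blanks nor efficiency tests specificity in groundwater DNA. That background could be masking a much larger enrichment in the plume.

Next most likely is a real background population, since alkane degraders can live on fatty acids and other substrates. That is more plausible if the upgradient water is anoxic. Differences in biomass or recovery could also flatten the contrast, so normalise to 16S and run source zone extracts at a tenfold dilution. If the corrected counts rise, clean up the DNA to remove inhibitors.

The deciding test is to sequence the products from two or three upgradient wells and the same number from the source. Use amplicon sequencing, with adapters on all eight primers in their qPCR proportions, or about 24 clones per well for a rougher look. Even a matching direct Sanger read can hide many individually rare products. Search a general nucleotide database to spot unrelated genes, then translate the candidates and place them in a tree with AssA/MasD, BssA, NmsA and pyruvate formate lyase references, as database annotations are unreliable here. While you wait, compare your existing melt curves. A shifted or broader upgradient peak suggests different products, though matching peaks won't clear the assay.

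Multiply each well's count by its fraction of assA reads, with and without unresolved reads counted as assA, and see whether the source stands above background. This is only a rough check, since reamplification shifts the proportions.

If the reads are mostly off target, run the primer pairs separately and drop the offenders. Try an annealing gradient up to about 6 °C higher and less primer, using both plume and upgradient DNA, then resequence. Failing that, design narrower primers or a probe assay around the dominant confirmed plume sequences. If the reads really are assA, look for clades confined to the plume and target those, or measure transcripts from filters preserved in the field.

For now, report the counts as putative assA, possibly inflated by nonspecific amplification. The alkylsuccinates remain good independent evidence of anaerobic alkane activation in the plume.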